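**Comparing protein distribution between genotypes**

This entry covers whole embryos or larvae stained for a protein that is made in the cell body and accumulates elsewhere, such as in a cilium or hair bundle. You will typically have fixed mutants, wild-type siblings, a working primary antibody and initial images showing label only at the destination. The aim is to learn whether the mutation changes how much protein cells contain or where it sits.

1. **Inspect wild-type cell bodies first.** If a conjugated secondary leaves them blank, it cannot reveal a loss there. Destinations can stain despite faulty transport.
2. **Wash after the primary, postfix and reblock.** Twenty minutes in 4% paraformaldehyde secures bound antibody.
3. **Apply biotinylated secondary (1:250, overnight, 4°C), then wash.** Biotin anchors the enzyme complex.
4. **Add avidin and biotinylated peroxidase for 25 minutes, then wash.** Premix them for 20 minutes, each 1:100, in azide-free block, because azide inhibits peroxidase.
5. **Develop in fluorescent tyramide (1:50, prewarmed amplification buffer, initially 20 minutes).** Accumulating dye reveals sparse protein. Stop with cold Tris-saline-Tween washes.
6. **Optimize on wild type, then process all genotypes identically.** Cell bodies must exceed background without plateauing, or differences disappear.
7. **Include target-deficient and no-primary animals.** Amplification boosts nonspecific signal too.
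8. **Assess destinations with a parallel conjugated stain.** It is sharper, and it lets you check amplification's benefit, which is only thinly documented.
9. **Score compartments separately, in relative terms.** Nonlinear deposition rules out fold changes.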